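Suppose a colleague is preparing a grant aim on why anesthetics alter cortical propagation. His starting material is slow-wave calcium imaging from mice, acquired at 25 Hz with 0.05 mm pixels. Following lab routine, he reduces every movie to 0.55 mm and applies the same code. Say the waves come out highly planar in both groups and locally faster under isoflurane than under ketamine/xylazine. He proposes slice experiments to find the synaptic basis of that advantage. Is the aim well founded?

He should recompute the comparison over a series of pixel spacings before building an aim on it. Widening the spacing can, by itself, lift isoflurane speeds above ketamine/xylazine speeds. It can also leave fewer, more planar waves, so neither his shared code nor his high planarity secures the premise. The reversal rests on limited data from one reporter line, and checking his own animals costs only reanalysis.

1. Return to the original movies and downsample by factors 1 through 11.
2. At every level, detrend, filter at 0.1–5 Hz and z-score. Cluster upward Hilbert-phase crossings of −π/2 into waves, with clustering parameters adjusted to the spacing.
3. Convert arrival times T to speed with v = 1/√((∂T/∂x)² + (∂T/∂y)²), watching for huge values where arrivals nearly coincide. Measure planarity as the alignment of optical-flow vectors.
4. Draw each anesthetic's speed, planarity, wave count and interwave interval as functions of spacing. Whether the speed curves cross matters most.
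5. Redo the detection with local minima, which may move one group more than the other.
6. If the gap varies, feed the pipeline synthetic plane waves of known speed at 25 Hz, with each group's noise. If they drift likewise, suspect timing noise and begin by trying a spacing that returns the known speed. If they don't, real fine structure is likelier.

He should not simply substitute the 0.05 mm answer. Noise may make fine estimates too low, or cancellation of differently oriented gradients may make coarse ones too high, and the cause is unresolved. These steps also leave true speed unknown and any dose confound in place.

If isoflurane stays ahead, he should keep the aim, quote the range tested and budget for finer recordings, since local speed is central to it. If the lead changes hands, he should describe the difference as scale-dependent and postpone the slice work.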